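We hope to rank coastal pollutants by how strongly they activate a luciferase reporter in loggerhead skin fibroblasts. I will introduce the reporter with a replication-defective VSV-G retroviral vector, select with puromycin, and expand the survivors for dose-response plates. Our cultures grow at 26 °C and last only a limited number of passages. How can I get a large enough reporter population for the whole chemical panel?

Your luminescence readings will come from descendants of the cells initially transduced, so poor delivery means spending scarce passages rebuilding the population. At 26 °C this vector type reaches few loggerhead fibroblasts, but at 37 °C it reaches approximately a third.

Under biosafety level 2 containment, give the cells 12–20 hours with vector at 37 °C, then fresh medium at 26 °C. Judge recovery by comparing heated and unheated wells that received no vector. Once division resumes, select, expand and test your pollutants at 26 °C.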